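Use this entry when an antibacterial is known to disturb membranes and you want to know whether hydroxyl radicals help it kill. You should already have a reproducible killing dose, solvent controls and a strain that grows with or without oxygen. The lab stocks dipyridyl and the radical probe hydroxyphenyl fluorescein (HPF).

1. Combine compound or solvent with 0, 250 and 500 µM dipyridyl in biological triplicate. Published outcomes conflict, so check every compound.
2. Measure survival and HPF everywhere, including no-dye controls. Dipyridyl can be harmless alone yet worsen radical signal, DNA damage and killing in combination.
3. Record absent rescue as inconclusive unless co-treated cells lost their signal, because suppression cannot be assumed.
4. Always compare aerobic and anaerobic killing without chelator, which avoids the interaction. If killing holds up without oxygen, reactive oxygen is not essential.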